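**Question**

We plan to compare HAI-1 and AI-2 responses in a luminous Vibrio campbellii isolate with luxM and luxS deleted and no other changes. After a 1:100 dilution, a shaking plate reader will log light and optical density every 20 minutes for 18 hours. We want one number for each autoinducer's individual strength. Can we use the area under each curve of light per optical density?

**Best answer**

The usual objection is that wells grow unequally, but dividing by density already addresses that.

My concern is that you are summing over a long period in liquid that is never replaced. Anything released keeps mounting, so the end of the run has a different chemistry from the start. Mineralogists see something comparable on heating large gypsum crystals. The surface keeps an orderly orientation while the interior loses it, probably because liberated water can't get out, and a bulk measurement hides the order.

Your cells should still make the third autoinducer, CAI-1. If it accumulates late and assists HAI-1, those bright hours will dominate the HAI-1 area, and you'll report a joint effect as an individual one.

In V. harveyi double mutants at mid-exponential phase, HAI-1 alone can sit three orders of magnitude below AI-2, yet double the light from a small AI-2 dose. That isn't seen consistently across labs, so treat it as something to test in your isolate. Plot the curves on a log axis, and take your number at a matched mid-exponential density. Report 14–16 hours separately. Include 0.1 µM AI-2 with and without 0.1 µM HAI-1, and if HAI-1 catches up late, see whether also deleting cqsA prevents this and supplying CAI-1 restores it.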